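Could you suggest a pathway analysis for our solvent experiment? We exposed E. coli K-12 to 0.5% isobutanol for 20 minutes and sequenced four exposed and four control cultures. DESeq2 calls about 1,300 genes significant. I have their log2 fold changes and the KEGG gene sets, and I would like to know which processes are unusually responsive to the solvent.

Correct each fold change for how much that gene normally varies before you run enrichment. This variability, called transcriptional plasticity (TP), lets habitual responders dominate raw rankings while tightly controlled pathways go unnoticed.

1. Download roughly 600–900 E. coli RNA-seq samples covering many conditions. Diversity is essential, and your eight libraries cannot substitute.
2. Exclude genes under 150 bp, poorly detected genes, and sparse samples. Calculate log2(RPKM + 1) with TMM normalization.
3. Fit gene standard deviation against gene mean with degree-1 LOESS, span 0.7. Add the average fitted value to each residual to obtain TP.
4. Take your genes with adjusted P < 0.05 and fit log10|LFC| against log10(TP), span 0.5, once for increases and once for decreases.
5. Using each residual e and its fit's mean prediction m, sort by sign(LFC) × (10^e + 10^m), highest first, and run preranked GSEA.

The Spearman correlation between TP and magnitude should start positive and finish near zero. Revisit the span if a trend survives. Validation of this approach is still narrow, so show the Wald ranking too and test new pathways at the bench.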